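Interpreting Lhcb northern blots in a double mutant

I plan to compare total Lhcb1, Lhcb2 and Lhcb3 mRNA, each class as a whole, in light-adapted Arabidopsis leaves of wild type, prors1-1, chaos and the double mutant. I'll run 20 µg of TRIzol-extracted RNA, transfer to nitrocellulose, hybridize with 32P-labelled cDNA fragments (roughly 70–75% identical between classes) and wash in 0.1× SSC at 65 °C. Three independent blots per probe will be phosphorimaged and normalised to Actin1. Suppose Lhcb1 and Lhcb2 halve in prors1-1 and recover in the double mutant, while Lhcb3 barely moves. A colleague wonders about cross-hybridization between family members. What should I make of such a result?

The final number depends on how much of each transcript survives from leaf to phosphor screen. TRIzol recovers both polysomal and untranslated mRNA, and losses during precipitation should fall similarly on all three classes. Their transcripts are all roughly 1 kb, so they transfer and bind to nitrocellulose alike. They also nearly co-migrate, leaving probe specificity to separate them.

During hybridization, some probe may well pair with the wrong class, so what matters is whether it survives the wash. In 0.1× SSC, a matched DNA–RNA hybrid of a few hundred bases melts at roughly 75–80 °C. At roughly 1 °C per percent mismatch, hybrids between classes should melt near 50 °C, well below the 65 °C wash. That probe leaves with the buffer, while close relatives within a class are largely retained, as intended. Conserved stretches could hold a little, but abundant Lhcb1 would have to supply at least half the wild-type Lhcb2 signal to create a halving by itself, which is unlikely at this stringency. The steady Lhcb3 band also argues against general cross-hybridization, because that equally divergent probe would then follow Lhcb1 downwards.

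At the last step, the signal is divided by Actin1, and the mutants could differ in actin expression or in the share of total RNA that is plastid rRNA. The latter largely cancels in the ratio. A twofold rise in actin could mimic the decrease, but it would halve the Lhcb3 ratio too, unless Lhcb3 happened to double alongside it.

The result should therefore be read as a real, class-specific difference. Steady-state Lhcb1 and Lhcb2 mRNA fall by about half in prors1-1, adding chaos suppresses that fall, and Lhcb3 is largely unaffected. The chaos single mutant will show whether the recovery reflects a specific genetic interaction or an independent increase. Cross-hybridization gives no reason to change the protocol.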